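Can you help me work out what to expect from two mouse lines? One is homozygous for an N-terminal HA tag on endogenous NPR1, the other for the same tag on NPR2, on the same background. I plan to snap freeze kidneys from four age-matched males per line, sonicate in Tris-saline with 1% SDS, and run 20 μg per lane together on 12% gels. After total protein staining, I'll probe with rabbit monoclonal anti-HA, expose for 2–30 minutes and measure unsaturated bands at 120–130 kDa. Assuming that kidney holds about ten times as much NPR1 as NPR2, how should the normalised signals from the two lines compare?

Because both receptors carry the same tag on both alleles and are denatured before detection, I expect about the same signal per molecule. They are also similar in size, so incomplete transfer from a 12% gel should affect them about equally.

If I got a misleading ratio despite even total protein staining, I would first suspect an untagged kidney protein binding the antibody at 120–130 kDa. Both lines would share it, and there is no untagged lane to reveal it. A background equal to the NPR2 signal would turn 10:1 into 11:2, or 5.5:1. But that requires an appreciable band at just the right size, and rabbit monoclonal anti-HA is generally clean, with an anti-rabbit secondary largely avoiding endogenous mouse immunoglobulin. I think it unlikely, and one wild-type kidney lane would check it cheaply.

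I would next wonder about measuring a tenfold difference across exposures. Signal can fade during long exposures, so dividing by exposure time could mislead. However, the samples run together, and a tenfold span normally fits within one unsaturated digital image. I would compare both lines on the same exposure, subtracting local background and including each receptor's whole glycosylated band.

I therefore expect the normalised HA-NPR1 signal to be about ten times the HA-NPR2 signal. NPR2 will be the fainter and less precisely measured band, but the ratio should fairly reflect their relative abundance in whole kidney.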